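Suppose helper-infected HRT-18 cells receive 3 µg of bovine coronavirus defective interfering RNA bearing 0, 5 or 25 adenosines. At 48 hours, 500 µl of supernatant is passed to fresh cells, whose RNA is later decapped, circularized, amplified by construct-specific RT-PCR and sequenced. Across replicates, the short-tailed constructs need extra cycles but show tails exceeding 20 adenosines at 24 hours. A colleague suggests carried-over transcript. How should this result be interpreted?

Let's follow a transcript that starts with zero or five adenosines. It enters an infected cell poorly protected and poorly able to recruit poly(A)-binding protein, so most copies decay within hours. A few may meet the helper's replication machinery, acquire a tail, multiply and be packaged. Others may linger in the medium inside transfection complexes and travel in our 500 µl, so physical carry-over is possible.

Now we ask what such a passenger would look like when sequenced. It would still have zero or five adenosines, since decapping and ligation add none. Polymerase slippage can shift a homopolymer by a few bases, but it will not reproducibly turn five into more than twenty, much less create that tract from nothing. Extra cycles make rare molecules visible without giving them tails. Unchanged input could contribute to the signal from the 25-adenosine construct, but it cannot explain the other two.

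We should also ask where the new tail came from. Our molecule spends two days among abundant polyadenylated helper RNAs, and coronavirus polymerase switches templates readily. It could therefore gain a tail from the helper as well as by extension of its own end. Either route is real tail acquisition, so this limits the mechanistic claim without supporting the colleague's explanation. Reading construct sequence through the tail and across the ligation junction also guards against simple amplification of helper RNA.

We should interpret the result as the short-tailed constructs having acquired long poly(A) tails in infected cells, most likely during helper-dependent replication and passage. The extra cycles fit inefficient rescue and lower abundance, although they do not quantify either. Because we see the survivors of passage, we cannot say what fraction of the input was repaired or by which mechanism, but unchanged carried-over transcript does not account for these tails.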